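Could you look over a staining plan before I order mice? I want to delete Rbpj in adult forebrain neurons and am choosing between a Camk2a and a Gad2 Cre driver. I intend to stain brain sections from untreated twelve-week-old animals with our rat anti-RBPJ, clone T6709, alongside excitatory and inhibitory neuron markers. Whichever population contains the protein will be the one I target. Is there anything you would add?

Ordinarily you would stain once and cross off the blank populations, but with T6709 you might cross off neurons that contain RBPJ. In adult mouse heart, this clone shows almost nothing at rest even though the protein is there. Injury makes it stain strongly with little change in total-RBPJ staining, presumably because it recognizes the Notch-activated complex. Brain may or may not behave that way, and laboratories report different results, so test your own material.

Cut adjacent sections from your untreated mice. Give one T6709 and the next a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal, with the same neuronal markers on both. Include a slide without primary antibody, plus Rbpj knockout tissue if you can borrow some. Then count positive nuclei within each neuronal class.

Keep T6709 only if it too labels those nuclei clearly and specifically. Otherwise, choose your driver from the total-RBPJ map, and leave any population that stains there on your shortlist.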